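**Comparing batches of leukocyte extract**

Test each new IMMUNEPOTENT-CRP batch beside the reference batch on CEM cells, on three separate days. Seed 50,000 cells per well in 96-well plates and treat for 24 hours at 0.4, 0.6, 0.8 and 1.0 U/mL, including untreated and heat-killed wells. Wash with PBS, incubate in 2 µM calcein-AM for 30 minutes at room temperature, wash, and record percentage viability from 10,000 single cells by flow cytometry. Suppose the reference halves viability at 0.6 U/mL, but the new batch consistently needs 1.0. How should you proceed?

Let's start with the size of the gap. We need about 1.7 times as much new material for the same effect, so its apparent potency is roughly 60% of the reference. Running the batches side by side cancels shared influences such as cell condition and dye loading. What might fail to cancel is anything that travels with one batch.

Could the reference simply dim living cells? Calcein needs esterase activity, and two extracts might affect that differently. But we wash the extract away before loading, and we classify individual cells as positive or negative. Live cells are usually tens to hundreds of times brighter than dead ones, so even halving their signal would move few across a sensible gate. Explaining this gap would take a near shutdown of esterases in many intact cells, which is unlikely. Our existing histograms should confirm this by showing separate live and dead populations.

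We should also ask whether a unit means the same thing in both tubes. A reconstitution error, a different unit assignment or poorer storage would repeat faithfully on all three days. We would need about 40% less active material per nominal unit. Ordinary pipetting error won't do that, but a wrong volume or a degraded stock could, so we check the records and try fresh vials.

We should therefore treat the new batch as less potent in this assay and hold it back from use as an equivalent. We repeat with freshly reconstituted vials of both, extending the range to about 1.5 or 2 U/mL because the new midpoint sits at our highest dose, and check that the curves are parallel. If potency remains near 60%, we investigate manufacture and storage and reject the batch unless it meets predefined acceptance limits. Simply using more would not establish equivalence, since we would also raise every other component of the mixture.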